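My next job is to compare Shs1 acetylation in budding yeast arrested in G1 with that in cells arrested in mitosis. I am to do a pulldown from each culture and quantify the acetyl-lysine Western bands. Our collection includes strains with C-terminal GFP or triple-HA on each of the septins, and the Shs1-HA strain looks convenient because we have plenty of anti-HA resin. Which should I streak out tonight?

I should pass over both tagged Shs1 strains. Either tag, even the little triple-HA, makes the Shs1 acetyl-lysine signal much weaker, so both arrests could look like background. Tagging its partner lets me collect Shs1 with its own C terminus intact. I will streak the Cdc11-GFP strain, capture septin complexes from each arrest, and find the native Shs1 band against a control lacking SHS1. Then I will compare G1 with mitosis using that band's blot signal divided by its amount on a silver stain.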